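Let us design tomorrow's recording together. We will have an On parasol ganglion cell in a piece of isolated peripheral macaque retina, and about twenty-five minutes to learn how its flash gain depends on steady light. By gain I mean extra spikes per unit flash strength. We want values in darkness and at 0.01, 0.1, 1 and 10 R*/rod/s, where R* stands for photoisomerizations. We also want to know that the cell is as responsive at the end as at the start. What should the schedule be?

You probably want to finish by repeating darkness. But in On parasol cells of isolated peripheral macaque retina, gain peaks near 0.01 R*/rod/s and is a little lower in the dark, and that gap shrinks after background light. A perfectly steady cell can finish with a higher dark gain, and you would blame the recording.

So we add a reference near 0.05 R*/rod/s. Gain there is reproducible and settles in seconds, even though baseline firing takes minutes. It does the job, though whether it catches drift better than darkness is an open question.

Start with a dark-adapted cell that averages four to five spikes for a flash of 0.001 to 0.002 R*/rod. Give 10 ms flashes once a second. Adjust their strength across backgrounds to keep responses similar and far from saturation. Subtract the preflash baseline from every response, and divide by flash strength. Come back to the reference periodically and compare its gain.

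We also want a dark point, so we must test that in fresh tissue. Choose two or three flash strengths and hold them fixed, because dark responses are not proportional to strength. Measure dark gain, wait twenty-five minutes in darkness, and measure again. That shows what time alone does. Now measure the reference, run the four backgrounds, and repeat both the reference and darkness. Compare each change with the scatter among trials.

If nothing moves, darkness is an adequate reference for this schedule. If only dark gain moves, and only after light, the first thing to try is gathering every dark response before any background, normalizing to those, and letting the dim reference report drift.

What if the reference moves, or dark gain changes during the initial wait? Then suspect drift or incomplete recovery. Wait and test again, and if the shift is still there, exclude the data.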